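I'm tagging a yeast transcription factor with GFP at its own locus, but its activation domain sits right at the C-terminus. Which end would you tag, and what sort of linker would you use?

I'd tag the N-terminus, since GFP beside the activation domain could hinder coactivator binding. First check that the DNA-binding domain or a targeting signal isn't right at that end.

1. Insert monomeric, yeast-optimised GFP at the start codon, without its stop codon, using Cas9 or URA3 pop-in/pop-out. This keeps the native promoter, which many tagging cassettes replace.
2. Use a flexible glycine and serine linker of 10 to 15 residues, varying the codons to limit recombination.
3. Sequence the locus, check fusion size by western, and compare target gene induction with untagged and deletion strains.

If the N-terminus is also sensitive, try the C-terminus with a linker of about 20 residues, which is often tolerated. Transcription factors tend to be scarce, so consider the brighter mNeonGreen and image in low-fluorescence medium.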